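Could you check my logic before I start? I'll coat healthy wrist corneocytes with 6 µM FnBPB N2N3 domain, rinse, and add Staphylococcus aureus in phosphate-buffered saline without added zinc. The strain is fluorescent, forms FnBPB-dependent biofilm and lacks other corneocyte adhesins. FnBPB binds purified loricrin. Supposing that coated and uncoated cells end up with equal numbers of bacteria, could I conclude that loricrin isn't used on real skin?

Think about what the coating leaves facing outwards: part of a molecule that helps hold bacterial communities together. When a masking agent can pair with the very thing it is meant to exclude, attachment lost by one route may be regained by another, and a total can't distinguish that exchange from no effect.

In your assay, loricrin could be thoroughly masked while the bacteria use their FnBPB to hold on to the mask. You would then reject a ligand that they normally depend on.

So equal numbers wouldn't justify that conclusion. FnBPB's own domain can leave adherence about where it was and cause aggregates, although the bridging explanation is unproven. Zinc encourages related proteins to associate, but leaving it out is no protection here.

Split each donor's sample four ways, between buffer and 6 µM of the FnBPB, ClfB or ClfA domain. ClfB also binds loricrin and should be your principal blocker, while ClfA is the nonbinding control. Count at least ten cells per condition, blinded, from at least three donors, and note what proportion of the bacteria are clumped.

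An unchanged total with new clumps suggests bridging and leaves loricrin in contention. An unchanged total without clumps means that you should check the protein's activity and titrate it. A fall with ClfB but not ClfA supports shared ligands, though it can't single out loricrin, because ClfB binds other proteins too.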